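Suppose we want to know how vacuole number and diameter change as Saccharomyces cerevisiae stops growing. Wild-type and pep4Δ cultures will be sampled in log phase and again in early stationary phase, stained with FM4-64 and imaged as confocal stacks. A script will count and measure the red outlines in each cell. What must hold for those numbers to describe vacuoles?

These samples differ in age and genotype, and both bear on dye arrival. FM4-64 starts at the plasma membrane and travels inward, so an image records how far it has got. Counted outlines therefore equal labelled vacuoles plus other labelled structures, and that second term must be negligible.

Arrival reportedly takes longer in early stationary phase, so begin with a 3 h chase there, against 0.5 h in log phase. Early stationary pep4Δ cells trail wild type, many retaining surface and punctate dye at 3 h, so inspect each strain separately. Run the script only on samples where nearly every cell shows clean rims, and measure the rest with a validated independent marker.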